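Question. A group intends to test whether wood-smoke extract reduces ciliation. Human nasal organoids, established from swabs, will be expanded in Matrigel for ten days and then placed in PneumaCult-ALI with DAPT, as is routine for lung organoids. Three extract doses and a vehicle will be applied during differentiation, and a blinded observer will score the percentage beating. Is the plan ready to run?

Model answer. The design measures loss of a feature, while relying on another tissue's protocol to produce that feature in the controls. Such protocols can depend on an unstated starting geometry. Where it is absent, controls may sit so near zero that no further loss is detectable.

The lung routine starts from hollow organoids. Nasal ones may be predominantly solid, and solid organoids show little beating, probably because their inward-facing cilia have nowhere to extend. A harmful extract could then appear harmless. The plan needs a pilot first, particularly as laboratories' experience of this is mixed.

The pilot should compare the direct switch with a lumen-opening step. Give expanded organoids four days in Advanced DMEM/F-12 with only 1% each of HEPES, GlutaMAX and penicillin/streptomycin, refreshed on day 2. Verify that the hollow fraction and lumen size have risen, then supply complete PneumaCult-ALI with 10 µM DAPT every other day. Score all organoids 6–10 days later. Adopt a route that gives widespread beating in controls, and add extract only after any pretreatment has finished.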